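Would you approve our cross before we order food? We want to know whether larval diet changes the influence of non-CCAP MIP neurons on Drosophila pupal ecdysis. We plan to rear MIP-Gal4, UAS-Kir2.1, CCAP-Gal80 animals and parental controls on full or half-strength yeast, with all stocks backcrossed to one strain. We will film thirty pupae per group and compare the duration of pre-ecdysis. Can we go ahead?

Genetic background would be most reviewers' first concern, and your backcrossing answers it. What catches my eye is a repressor set against an activator, with complete victory taken for granted. Such contests often leave some output, and how much depends on the particular pairing. Engineered T7 promoters in bacteria go on expressing even when repressor is saturating, and the harder they are driven, the more escapes.

In your flies, MIP-Gal4 supplies the drive, and what escapes is a silencing channel in the cells that end pre-ecdysis. Fully silencing them stretches about nine minutes to over an hour, or prevents the switch. Partial silencing should therefore push toward delay, though that hasn't been measured. You might miss a shortening, or attribute a dietary effect to the wrong neurons.

I would change the cross first. Judging by qualitative larval staining, CCAP-Gal80 incompletely suppresses MIP-Gal4 in the decisive neurons, those of abdominal neuromeres 1–4. They also make bursicon, and Burs-Gal80 or Pburs-Gal80 does suppress the driver there. Make Pburs-Gal80 your principal line and include a no-Gal80 group, bearing in mind that the CCAP cells of neuromeres 8–9 should stay silenced. On both diets, stain MIP-Gal4, UAS-mCD8-GFP, Pburs-Gal80 animals at pupal ecdysis. Successful ecdysis won't prove protection, so begin filming only when CCAP cells in neuromeres 1–4 lack GFP and your targets retain it.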